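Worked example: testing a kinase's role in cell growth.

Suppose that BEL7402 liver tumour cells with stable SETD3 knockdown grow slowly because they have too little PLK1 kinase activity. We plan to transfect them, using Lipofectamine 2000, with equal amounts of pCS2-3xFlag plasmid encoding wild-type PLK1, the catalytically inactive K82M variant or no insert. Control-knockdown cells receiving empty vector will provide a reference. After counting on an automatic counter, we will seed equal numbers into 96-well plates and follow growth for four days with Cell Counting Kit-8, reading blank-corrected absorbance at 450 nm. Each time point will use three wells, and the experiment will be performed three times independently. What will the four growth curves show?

Your premise makes kinase activity the limiting factor, so the question is whether each plasmid restores it. The pCS2 vector uses a CMV promoter, so expression should bypass the cells' reduced supply of PLK1. Wild-type protein can then be activated as cells approach mitosis, whereas K82M lacks the lysine needed to position ATP for catalysis.

One concern is that K82M might accumulate to a different level from wild type. To explain a failed rescue, it would have to be largely absent, which is unlikely for this active-site substitution expressed from the same vector. A twofold difference would not change the prediction, because more inactive kinase still supplies no useful activity. A Flag blot will confirm comparable expression. K82M does retain its polo-box domain, however, and can compete with the remaining endogenous PLK1 for docking sites, so it may slow growth further.

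The other concern is the uneven, temporary nature of transfection. Some cells will receive nothing, the highest expressers may be delayed in mitosis even by wild-type PLK1, and the plasmid will dilute with division. Hiding the rescue would require poor transfection or gross overexpression in most cells. With ordinary efficiency and several days of expression, these effects should reduce its size without removing it.

I would expect the four curves to start together and separate by about days two to three. Control-knockdown cells with empty vector should rise fastest, and SETD3-knockdown cells with empty vector should rise distinctly more slowly. Wild-type PLK1 should lift the knockdown curve towards the control, probably without quite reaching it. K82M should give no rescue, tracking the knockdown empty-vector curve or falling somewhat below it. That pattern would show that the rescue requires PLK1's catalytic activity.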